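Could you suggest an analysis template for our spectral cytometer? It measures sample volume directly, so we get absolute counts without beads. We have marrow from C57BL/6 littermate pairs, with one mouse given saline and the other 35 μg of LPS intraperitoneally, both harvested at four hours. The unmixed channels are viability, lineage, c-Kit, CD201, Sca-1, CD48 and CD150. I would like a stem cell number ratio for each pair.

Build the template on live, single, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ events. Multiply their concentration by the suspension volume, correct for dilution and the marrow fraction stained, then divide treated by control.

Display CD201 only as a separate readout. Stem cells downregulate it strongly by four hours, although their conventional count stays level. Swapping it for Sca-1, or requiring both, would therefore show a spurious loss on any instrument.

Support for that stability is limited, so check that gains in CD201⁻ cells offset the CD201⁺ decline, and pilot any other conditions.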